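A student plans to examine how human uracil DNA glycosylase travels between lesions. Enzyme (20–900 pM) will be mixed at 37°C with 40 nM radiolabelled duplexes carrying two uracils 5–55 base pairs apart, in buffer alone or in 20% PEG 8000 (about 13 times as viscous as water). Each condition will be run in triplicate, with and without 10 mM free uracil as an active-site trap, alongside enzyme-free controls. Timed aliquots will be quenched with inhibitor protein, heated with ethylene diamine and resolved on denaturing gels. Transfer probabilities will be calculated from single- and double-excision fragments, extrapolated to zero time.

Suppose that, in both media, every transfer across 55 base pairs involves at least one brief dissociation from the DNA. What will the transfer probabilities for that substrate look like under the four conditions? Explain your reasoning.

I start with what the trap distinguishes. Without free uracil, double excision counts both enzyme that stays associated with the DNA and enzyme that leaves and returns. Free uracil intercepts dissociated enzyme, leaving mainly the associated route. If every 55 bp transfer includes a dissociation, an efficient trap should remove essentially all transfer.

My main concern is whether PEG lets dissociated enzyme return before uracil finds it. Assuming nearly diffusion-limited binding, roughly 10⁸–10⁹ per molar per second, 10 mM uracil captures enzyme in about 0.1–1 µs. A very short hop could escape that in either medium. However, 55 bp is about 19 nm, and diffusing that far along the helix takes roughly a couple of microseconds in water, whether in one excursion or several. I therefore expect most such transfers to be intercepted, though a small leak is possible.

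Would thirteenfold viscosity change that competition? It would have to slow capture substantially relative to the enzyme's travel. Uracil is much smaller than the polymer mesh and experiences far less than the bulk viscosity, while the protein is slowed at least as much. Uracil thus gets at least as many encounters over a given distance of enzyme travel. Crowding can favour quick returns, but a large surviving signal would require nearly the whole distance to be covered on the DNA, with only exceptionally short breaks. That seems unlikely for an enzyme with such a short sliding range.

I expect a low but measurable transfer probability in buffer without trap, and a clearly higher one in PEG without trap, because crowding hinders escape and favours rebinding to the same duplex. With 10 mM uracil, both should fall to about zero, with single-excision fragments dominating at early times. The extra transfer in PEG should therefore be trap-sensitive.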